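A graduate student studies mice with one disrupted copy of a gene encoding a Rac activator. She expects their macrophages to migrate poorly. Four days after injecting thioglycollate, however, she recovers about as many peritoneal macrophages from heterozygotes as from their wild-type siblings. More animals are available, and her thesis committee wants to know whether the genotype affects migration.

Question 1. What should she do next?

She should trigger macrophage departure and measure it across a short window. On day 4, she randomizes mice of each genotype to PBS or 1.25 µg LPS in 250 µL intraperitoneally, then lavages four hours later. The batch must clearly reduce wild-type counts. Regardless of the result, she also tests macrophages never given LPS in transwells, assessing basal and MCP-1-stimulated movement separately.

Question 2. Why did her first experiment leave the matter open?

In a simple steady state, cell number is influx divided by the per-cell loss rate. If poor motility halves both, she recovers just as many cells. How often real mutants behave this way is unknown, which is why she must check directly.

Question 3. What would justify reporting a defect?

She calculates R, the LPS/PBS ratio of geometric mean counts, for each genotype, and then Q = heterozygous R / wild-type R. The interaction in a two-factor model of log counts gives Q's confidence interval after exponentiation. An interval entirely above 1, together with reduced transwell migration, supports a defect even though accumulation is equal.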